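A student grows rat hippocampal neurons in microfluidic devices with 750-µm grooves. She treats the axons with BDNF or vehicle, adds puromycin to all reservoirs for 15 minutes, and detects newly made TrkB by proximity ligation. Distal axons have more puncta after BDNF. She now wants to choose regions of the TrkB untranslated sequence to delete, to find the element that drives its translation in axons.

**1. What should she do first?**

She should repeat both treatments with puromycin confined to the axons, keeping less fluid on that side and fixing straight after the pulse. Her deletions assume that the extra TrkB is made there, but BDNF could instead increase delivery from cell bodies.

**2. Why don't the long grooves settle this?**

Labelling cell bodies alone can give axonal puncta 750 µm away within 15 minutes. That requires only 0.83 µm/s, which fast transport can manage. The evidence is narrow and the route unknown, so she must test TrkB itself.

**3. What would justify making the deletions?**

Axon-only labelling (A) must leave cell bodies virtually blank and exceed the background (B) in axons pretreated with anisomycin. A − B should rise with BDNF across independent cultures, and axon-only TrkB siRNA should reduce it. She should also pulse only the somatic side of sister devices, confirm somatic labelling, and count axonal puncta (S). With all counts expressed per tubulin-positive area, (S − B)/(A − B) roughly gauges crossover. Finding A above S strengthens her case.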